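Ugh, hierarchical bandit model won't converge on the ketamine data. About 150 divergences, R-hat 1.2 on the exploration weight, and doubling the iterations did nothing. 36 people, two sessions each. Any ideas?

Most likely it's a funnel in the subject-level variances, which more iterations won't fix. I'd try these in order.

1. Non-centre the subject effects, coding each parameter as a subject mean plus a ketamine shift (conditions at ±0.5). Divergences clustering at small group SDs confirm the funnel.
2. Scale values and uncertainty to about unit size, with normal(0, 1) priors on transformed means and half-normal(0, 1) on SDs.
3. If pairs plots show a ridge between exploration weight and inverse temperature, give value and uncertainty separate additive coefficients.
4. If chains settle in different places, look for near-random responders on ketamine and add a lapse rate.
5. Raise adapt_delta to between 0.95 and 0.99 for any remaining divergences.

Failing that, keep individual drug shifts only on the exploration weight, and check recovery on simulated data.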